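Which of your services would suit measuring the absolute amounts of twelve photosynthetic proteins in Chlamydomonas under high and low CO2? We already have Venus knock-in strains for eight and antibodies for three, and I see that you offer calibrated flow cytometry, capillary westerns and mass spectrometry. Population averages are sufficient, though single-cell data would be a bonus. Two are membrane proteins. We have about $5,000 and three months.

Targeted mass spectrometry with isotope-labelled standards fits best, because it can cover all twelve, including the membrane proteins, without tags or antibodies.

1. Request a quote for two peptides per protein now, since standards could take six weeks and much of your budget. If that exceeds $5,000, ask about a concatenated QconCAT standard or one peptide for lower-priority targets.
2. Grow four replicates per condition and count cells at harvest to get copies per cell. Use the untagged parent, since even a tag at the native locus can lower a protein's abundance.
3. Extract whole cells in SDS and pilot the digestion, since incomplete digestion underestimates membrane proteins.

Use any remaining money for calibrated flow on a few Venus strains, with an untagged autofluorescence control, to add single-cell distributions. Capillary westerns would cover only your three antibody targets directly and need purified standards, so I'd skip them.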